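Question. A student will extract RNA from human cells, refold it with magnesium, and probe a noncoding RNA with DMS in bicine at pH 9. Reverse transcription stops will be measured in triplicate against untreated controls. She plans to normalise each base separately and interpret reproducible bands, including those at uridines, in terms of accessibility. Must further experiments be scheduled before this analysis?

Model answer. She is reading structure from a cell-made molecule, whose hidden modifications could affect reactivity. Near neutral pH, this matters because ordinary uridine barely reacts, so a clear U stop may mark pseudouridine. Labs report mixed results on that link, and such a band should be kept and checked with CMCT.

That inference needs ordinary uridines to be quiet, however. At pH 9, a useful fraction of G and U loses a ring proton and reacts with DMS. Bands at exposed uridines are then expected, and give no particular reason to suspect modification.

No further experiment is needed. She should subtract the untreated signal, confirm agreement among replicates, normalise each base separately, and interpret the U bands as planned.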